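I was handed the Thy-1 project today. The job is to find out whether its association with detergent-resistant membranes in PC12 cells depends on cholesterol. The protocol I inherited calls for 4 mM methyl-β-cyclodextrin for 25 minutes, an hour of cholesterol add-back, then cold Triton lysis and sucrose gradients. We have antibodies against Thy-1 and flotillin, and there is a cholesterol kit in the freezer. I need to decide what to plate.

What would the kit actually tell me? Thy-1 could shift with bulk cholesterol flat while phosphatidylcholine and sphingolipids are being extracted. Add-back might rescue anyway by reordering the membrane. So above all I need to measure all three classes. Published experience is mixed, and I can't guess what our cells will lose.

I'll plate parallel vehicle, treated, add-back and time-matched recovery dishes on three occasions. After washing and removing nuclei, I'll pellet membranes without detergent at 100,000 × g for an hour, assay protein and cholesterol, and blot total Thy-1 and flotillin. Chloroform-methanol extracts will go on thin-layer plates with standards, read within the linear range. Each loss is 1 − treated/vehicle, using lipid per milligram of protein.

Even if cholesterol holds steady, I'll keep the dose and run the gradients, scoring buoyant over total signal. If cholesterol alone drops and recovers along with Thy-1, I can credit it. If other lipids drop and rescue works, I'll write "cyclodextrin-sensitive and reversed by cholesterol loading" and try inhibiting synthesis next.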